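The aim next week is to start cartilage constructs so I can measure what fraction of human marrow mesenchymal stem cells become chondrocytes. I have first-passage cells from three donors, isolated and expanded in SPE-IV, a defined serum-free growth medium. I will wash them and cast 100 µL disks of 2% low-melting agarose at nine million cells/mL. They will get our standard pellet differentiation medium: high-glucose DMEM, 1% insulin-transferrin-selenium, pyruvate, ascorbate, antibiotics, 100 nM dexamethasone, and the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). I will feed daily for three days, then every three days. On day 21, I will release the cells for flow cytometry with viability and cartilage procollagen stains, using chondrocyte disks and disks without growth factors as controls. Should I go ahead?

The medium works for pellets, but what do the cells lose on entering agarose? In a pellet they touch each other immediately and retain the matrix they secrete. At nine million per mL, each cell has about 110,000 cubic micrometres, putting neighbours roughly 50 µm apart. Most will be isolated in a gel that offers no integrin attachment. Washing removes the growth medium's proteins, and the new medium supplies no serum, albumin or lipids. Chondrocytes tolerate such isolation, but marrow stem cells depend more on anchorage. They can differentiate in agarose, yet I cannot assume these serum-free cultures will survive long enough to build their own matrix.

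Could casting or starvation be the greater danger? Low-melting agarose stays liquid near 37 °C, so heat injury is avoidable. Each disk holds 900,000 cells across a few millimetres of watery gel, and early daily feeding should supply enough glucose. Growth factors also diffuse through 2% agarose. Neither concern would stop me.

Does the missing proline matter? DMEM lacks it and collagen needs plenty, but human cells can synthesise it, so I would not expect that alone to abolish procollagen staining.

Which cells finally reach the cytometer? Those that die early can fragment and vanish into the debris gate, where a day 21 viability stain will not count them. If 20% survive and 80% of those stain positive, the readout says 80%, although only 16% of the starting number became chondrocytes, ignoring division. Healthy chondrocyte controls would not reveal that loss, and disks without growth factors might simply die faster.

What could keep them alive if the pellet medium cannot? Testing that medium alone might reveal a failure and leave me without a remedy. These cells already grow in SPE-IV, so retaining some is a natural candidate, although a growth medium might also hinder differentiation. I cannot settle that balance by argument. It is an empirical point that such cells can die in agarose by about day 10 in pellet medium, whereas 5% SPE-IV throughout induction tends to preserve them and still permits differentiation. The support for that dose is thin and the protective ingredient is unknown, so I would not assume albumin can replace it.

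I would start next week with 5% SPE-IV in the medium for all 21 days. Cast spare disks from each donor with and without it, and stain them intact for live and dead cells around day 10. At the end, report viable recovery per disk alongside the positive fraction. I am moderately confident that this will preserve enough cells for a meaningful measurement.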